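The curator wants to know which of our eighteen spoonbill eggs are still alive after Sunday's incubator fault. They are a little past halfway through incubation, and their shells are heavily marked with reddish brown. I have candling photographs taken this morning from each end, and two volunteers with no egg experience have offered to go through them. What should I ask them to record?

I will have them judge the edge of the air cell in the blunt-end picture. A crisp edge suggests life, while a blurred one suggests death or infertility. Poor pictures get retaken. I won't require vessels or wait for blood rings, because markings can conceal both and a healthy embryo could be scored dead.

Support for this cue comes from one ibis species, so I should check it against pictures of same-age spoonbill eggs with known fates. No egg leaves the incubator until an experienced candler has examined it.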